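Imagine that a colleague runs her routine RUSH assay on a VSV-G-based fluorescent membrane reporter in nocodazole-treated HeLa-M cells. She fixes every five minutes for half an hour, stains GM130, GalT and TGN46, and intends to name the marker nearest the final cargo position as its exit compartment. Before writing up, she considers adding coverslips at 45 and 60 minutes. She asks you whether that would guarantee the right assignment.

No, it would not guarantee it, although she should add them. Her present design treats the end of observation as the end of the journey. Membrane cargo in HeLa-M ministacks can linger apparently at GalT and overlap TGN46 later, so she could report bypass of the trans-Golgi network (TGN) simply by stopping too soon.

Late overlap has its own limit, which is that it describes only the cargo still there. The early pause may be an average of cis and TGN populations. It is also possible that much of the reporter leaves from the trans cisterna and only stragglers reach the TGN. I would request three revisions.

The main one is the 60-minute chase, held at 37 °C. She should plot the reporter on an axis with GM130 at zero and TGN46 at one, showing GalT as the trans-Golgi reference.

Next, she should establish how much cargo makes the late move in her hands, as other labs' results are mixed. That means releasing with cycloheximide, fixing at 25, 40, 60 and 90 minutes, and pairing every position with the remaining ER and Golgi fluorescence.

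Finally, a paper about the route needs immuno-electron microscopy at 25 and 40 minutes. She should label the reporter with 10 nm gold and GM130 with 5 nm gold on 50-nm cryosections. Counts should cover each cisterna and the TGN, identified by shape, in more than 15 stacks. They can expose an overlooked TGN population, but cannot show where carriers bud.

If plenty of reporter gets beyond GalT, she should retain the longer schedule and avoid claiming bypass. If it holds at GalT once the ER and cis pools have cleared, she should test trans-Golgi exit by electron microscopy under identical conditions. With an ER that never clears, or only a weak remnant at TGN46, she should write that the route is unresolved.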